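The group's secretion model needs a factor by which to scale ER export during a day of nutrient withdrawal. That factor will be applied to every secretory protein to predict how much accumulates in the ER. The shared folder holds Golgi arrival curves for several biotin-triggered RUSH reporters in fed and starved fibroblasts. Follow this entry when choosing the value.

Rates fitted to RUSH curves combine biotin uptake, unhooking and transport. Averaging reporters preserves any shared release delay, which the model would then impose on every protein.

1. Add a self-aggregating FKBP cargo, triggered with 50 µM synthetic FKBP ligand in each condition's medium. Its release is independent of biotin.
2. Measure initial intensity slopes of new peripheral puncta of endogenous SNAP-tagged ERGIC-53. This avoids release altogether, although recycling makes it only a proxy.
3. Run every assay fed and after 2 and 24 hours of starvation. Both added readouts can recover while RUSH stays slow. Evidence for that timing is limited, so check it in fibroblasts.
4. Fit normalised Golgi arrival to 1 − exp(−kt). Calculate starved-to-fed ratios of k, or of puncta slopes, with separate confidence intervals, because pooling hides disagreement.
5. Lower the global rate only at times when all three assays slow, and run the model across their range of ratios. A RUSH-only delay may belong to those cargoes or their release, so it cannot justify a global factor.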